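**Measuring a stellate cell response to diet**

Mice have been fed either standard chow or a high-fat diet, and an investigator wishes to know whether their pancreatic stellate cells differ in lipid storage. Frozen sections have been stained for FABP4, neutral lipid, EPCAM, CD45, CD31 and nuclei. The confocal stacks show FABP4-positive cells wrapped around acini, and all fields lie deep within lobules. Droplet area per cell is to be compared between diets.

Fix one rule for identifying cells, and apply it without knowing the diet. Accept nucleated, periacinar, FABP4-positive cells that lack EPCAM, CD45 and CD31, and exclude adipocytes by their single large droplet. Do not require droplets for inclusion, since that would discard cells that have lost their stores. Outline each accepted cell, measure its lipid area at a constant threshold, and average the values within each mouse. Compare the diets using those animal means.

The same stains would be insufficient for cells recovered from a whole pancreas on a density gradient. Digestion mixes stellate cells with surface mesothelium, which also expresses Fabp4 and escapes the exclusion markers. Such suspensions call for GPM6A and SCA1 staining, qPCR for Msln, Upk1b and Dpt, and SCA1 sorting where needed.

Here the tissue is intact, and every field lies inside a lobule, away from the mesothelial covering. Position already separates the two populations, so the existing images can be analysed without additional markers.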